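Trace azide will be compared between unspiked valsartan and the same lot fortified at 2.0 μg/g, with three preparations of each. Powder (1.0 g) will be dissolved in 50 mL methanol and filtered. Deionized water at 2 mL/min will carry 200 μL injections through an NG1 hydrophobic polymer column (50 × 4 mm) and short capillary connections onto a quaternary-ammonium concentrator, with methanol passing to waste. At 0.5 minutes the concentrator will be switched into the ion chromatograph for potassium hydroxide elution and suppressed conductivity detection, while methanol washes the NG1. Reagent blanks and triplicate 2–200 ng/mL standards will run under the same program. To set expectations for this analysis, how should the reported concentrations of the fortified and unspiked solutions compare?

The fortification adds 2.0 μg of azide to 50 mL, or 40 ng/mL, well within the calibration range. Recovering it requires azide to clear the NG1 before the valve switches, by which time 1.0 mL of water will have passed. The empty column holds 0.63 mL, so its packed liquid volume is roughly 0.4 mL. Adding the 0.2 mL injection and a few tens of microlitres for capillaries puts the back of the sample plug at roughly 0.65 mL. Azide has little affinity for the hydrophobic packing that traps valsartan, so this leaves room for band spreading. Any small tail lost at the switch would also be lost from the standards and be absorbed into the calibration.

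We will therefore read both sets directly from the curve and subtract the unspiked mean from the fortified mean. The fortified solutions should read about 40 ng/mL higher than the unspiked solutions, equivalent to an additional 2.0 μg/g in the powder.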